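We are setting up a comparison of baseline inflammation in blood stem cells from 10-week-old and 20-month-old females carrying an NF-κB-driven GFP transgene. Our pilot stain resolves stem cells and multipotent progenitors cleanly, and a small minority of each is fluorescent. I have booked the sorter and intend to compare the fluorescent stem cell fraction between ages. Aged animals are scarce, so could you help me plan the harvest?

Divide the marrow among three jobs, since fluorescence alone could give you the wrong direction. Aged stem cells can signal more yet score positive less often, perhaps because mild activation stays under threshold and intense activation drives differentiation. Evidence for this is limited to one line, so test yours.

The first portion decides your answer. Without culturing, measure Ser536-phosphorylated p65 in pooled Lin− Sca-1+ c-Kit+ cells, along with Il6 transcripts and surface IL-6R and TLR4 in stem cells. Record GFP separately for each mouse's stem cells and progenitors.

The second shows whether the aged transgene works. Give Lin− Sca-1+ c-Kit+ cells 200 ng/ml LPS with 1 µg/ml Pam3CSK4 for eight hours, beside untreated controls. Look for comparable induction at both ages.

The third probes fate. Seed 500 green or nongreen stem cells in methylcellulose, transfer 5,000 cells after twelve days, and subtract the green-to-nongreen ratio of secondary colonies from one.

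Should GFP fall while endogenous markers rise, report increased signaling. Preserved induction and a bigger replating deficit with age would then support, without proving, departure of activated cells.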